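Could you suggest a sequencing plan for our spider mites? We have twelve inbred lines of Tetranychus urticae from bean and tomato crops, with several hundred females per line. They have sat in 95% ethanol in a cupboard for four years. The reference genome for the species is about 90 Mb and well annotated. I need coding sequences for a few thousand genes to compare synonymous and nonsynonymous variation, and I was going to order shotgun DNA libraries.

Shotgun sequencing is the usual choice, and its flaw is that it spends reads on noncoding DNA and can leave genes scattered across contigs. That becomes serious in spiders with huge, unsequenced genomes, where it pays to try RNA first, even from old ethanol specimens. Your mites have a compact, annotated reference, however. Coverage is cheap and the exons are already located, so go ahead with DNA.

1. Set aside vouchers, dry the remaining mites, and extract one pool per line.
2. Check yield and fragment length, and shear less if the DNA is already short.
3. Sequence paired ends to about 30-fold coverage. That is 30 × 90 Mb, or 2.7 Gb per line, plus a margin for duplicates and for plant and microbial reads.
4. Map to the reference, mark duplicates, and call variants, allowing for residual variation within lines.
5. Mask sites with poor mapping or unusual depth, then use the annotation to extract coding sequences and classify each change as synonymous or nonsynonymous.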